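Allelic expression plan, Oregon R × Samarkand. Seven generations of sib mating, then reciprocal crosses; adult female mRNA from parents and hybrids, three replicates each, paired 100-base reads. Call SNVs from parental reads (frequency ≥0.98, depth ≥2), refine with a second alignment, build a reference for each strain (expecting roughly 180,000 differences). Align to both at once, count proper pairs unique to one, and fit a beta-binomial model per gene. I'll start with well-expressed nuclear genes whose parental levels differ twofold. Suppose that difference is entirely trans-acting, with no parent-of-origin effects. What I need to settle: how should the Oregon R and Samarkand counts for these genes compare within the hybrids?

In a hybrid, both alleles share the same nuclei and regulators, so a purely trans-acting difference affects them equally. Using females also means that X-linked genes have one copy from each strain.

The main way your counts could depart from that is biased read assignment. To mimic the parental twofold difference, you would have to lose about half of one allele's informative reads or misassign about a sixth of the total in one direction. Aligning to both strain references at once removes most reference bias, and pairs that match equally well simply drop out. Your depth threshold of two could admit false SNVs, but well-expressed genes should have ample coverage in both parents. Seven generations of sib mating may leave some heterozygosity, though the 0.98 threshold excludes most segregating sites. An uncalled indel could still skew the occasional gene, which you can spot by running the parental reads through the same pipeline, but it is unlikely to shift the whole set.

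You should expect Oregon R and Samarkand counts of about 1:1 in both reciprocal hybrids, with the beta-binomial allelic fraction near 0.5, despite the twofold difference between the parents.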